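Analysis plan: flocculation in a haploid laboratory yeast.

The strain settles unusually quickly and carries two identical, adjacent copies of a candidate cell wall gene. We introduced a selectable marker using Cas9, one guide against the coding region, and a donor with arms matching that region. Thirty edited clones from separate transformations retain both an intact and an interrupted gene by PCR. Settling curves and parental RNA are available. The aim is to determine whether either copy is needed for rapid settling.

Clones will be grouped by edited copy before settling is analyzed. The guide and donor match both copies, but that does not ensure equal recovery. All thirty clones could retain the copy responsible, so pooled, unchanged curves would not establish redundancy.

A primer beyond the marker site will be paired with one upstream of the duplication to test copy one, and with one spanning the repeat junction to test copy two. Clones whose duplication collapsed during repair will be analyzed separately.

If both mutant classes are present, we will compare them directly with the parent. If one is absent among n independent clones, we will report the 95% upper bound on its share as 1 − 0.05^(1/n), about 10% for thirty. Absence will not be interpreted as lethality.

We will then try a donor anchored in sequence unique to the missing copy's position, mapping again because success is uncertain. Transcript far above twice the single-copy level, and a stronger reporter signal from that copy's upstream region, would implicate it. We will call it necessary only if disrupting it removes rapid settling.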